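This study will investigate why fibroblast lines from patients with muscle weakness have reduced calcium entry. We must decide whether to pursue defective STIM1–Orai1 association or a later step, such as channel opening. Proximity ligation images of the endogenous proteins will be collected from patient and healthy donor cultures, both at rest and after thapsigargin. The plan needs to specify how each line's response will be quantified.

The usual first choice would be to compare dots per cell. However, store depletion in cultured cells can expand STIM1–Orai1 dots without a detectable change in their number. Healthy and defective lines could then score alike, sending us after the wrong step. Data showing flat counts are sparse, and laboratories disagree for unknown reasons, with some finding marked increases.

We will therefore select the endpoint using healthy donor cells first. Resting, depleted and single-antibody samples will be processed together in three independent runs, with matched amplification and unsaturated imaging. Each cell will contribute a count, an intensity and a mean dot area, calculated as total dot area over count. Conclusions must withstand modest threshold changes.

The measure that detects depletion most reproducibly will be locked before patient images are opened, and all three will be reported. If none detects it, we will review the stimulus, antibodies and saturation before continuing.

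We will pursue association if patient lines consistently respond less on that endpoint, and prioritise later steps if their response matches the donors'.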